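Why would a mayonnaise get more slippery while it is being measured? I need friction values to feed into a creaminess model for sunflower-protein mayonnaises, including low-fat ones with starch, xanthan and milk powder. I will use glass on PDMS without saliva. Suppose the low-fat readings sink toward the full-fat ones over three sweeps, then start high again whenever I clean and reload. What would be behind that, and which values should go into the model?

The behaviour is known in this kind of mayonnaise, but its cause is not settled. Friction can fall with each sweep, proportionally more in reduced-fat products, until little of the full-fat advantage remains.

One possibility is that full-fat droplets form an oil film at once, while a heavily stabilized emulsion has to break down first. Another is that protein or polysaccharide gradually builds a lubricating layer that washes off. A reset on reloading would argue against permanent wear of the pins. It would not separate those two explanations, because cleaning and reloading removes both the worked sample and any film.

You can build the model without knowing the cause. The sweeps have different histories either way, so they are not independent replicates. Pooling them would weaken the contrast between your products, and dropping the first could nearly remove it.

At your chosen speed, average each sweep number separately across fresh loadings of each product. Do not assume that the first is the most mouthlike. Fit the model once for each sweep, including the first, and report how well each version predicts creaminess scores that were left out of the fitting.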